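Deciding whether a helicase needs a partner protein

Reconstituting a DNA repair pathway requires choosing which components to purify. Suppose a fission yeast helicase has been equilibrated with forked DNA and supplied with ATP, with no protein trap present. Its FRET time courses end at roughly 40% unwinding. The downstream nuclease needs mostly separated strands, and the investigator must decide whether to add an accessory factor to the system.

The case for a partner rests on the plateau being the best the helicase can do alone. Yet simply exposing the enzyme to ATP before DNA can roughly double the yield. This behavior is established for only one RecQ-family enzyme, and its mechanism is uncertain, so test it directly.

1. Compare mixing orders, which is the decisive step. Incubate enzyme with DNA and start with ATP. Separately, incubate enzyme with ATP and magnesium and start with DNA. Use five minutes at 37 °C for both, if the protein tolerates it, and final concentrations of 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium.

2. Vary incubation time and ATP, remembering that extra ATP can inhibit. Estimate the ATP spent before mixing as basal kcat × syringe enzyme concentration × time.

3. Fit F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], omitting the second phase if it is unnecessary. Compare the rates and A1 + A2.

4. Assay size-exclusion fractions individually. ATP can break up oligomers, but monomers can also benefit, so a monomeric preparation still needs step 1.

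5. Vary both fork tails. A short 3′ loading tail or a missing 5′ tail can sharply reduce yield.

6. Examine single binding events by adding excess single-stranded DNA along with ATP to preloaded complexes. A collapse in amplitude means that unwinding depends on rebinding. The ATP-first order cannot substitute here, because its kinetics include DNA binding.

7. Verify that an ATPase-dead mutant shows no gain, and label every yield with its order, substrate and turnover regime.

If ATP preincubation supplies enough product for the nuclease, the original plateau gives no reason to add a partner. If both orders fall short, check reannealing, inactivation and ATP depletion, and then test candidate factors with the order held constant.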